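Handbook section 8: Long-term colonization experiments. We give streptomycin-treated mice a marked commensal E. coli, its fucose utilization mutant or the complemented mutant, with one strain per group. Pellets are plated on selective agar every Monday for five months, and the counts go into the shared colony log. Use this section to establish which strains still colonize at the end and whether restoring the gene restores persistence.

1. Necropsy every mouse at the common endpoint, including those with negative pellets. Strains missing from feces for two or three months can persist inside, sometimes at 10 to 100 times the fecal detection limit.
2. Weigh, homogenize and selectively plate proximal small intestinal, ileal, cecal and colonic contents separately, because defects can be regional.
3. Judge colonization and rescue from each segment's CFU/g, because a complement that stops shedding may still match wild type internally.
4. Compare these counts with same-day pellets, because evidence on how often they disagree is limited.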